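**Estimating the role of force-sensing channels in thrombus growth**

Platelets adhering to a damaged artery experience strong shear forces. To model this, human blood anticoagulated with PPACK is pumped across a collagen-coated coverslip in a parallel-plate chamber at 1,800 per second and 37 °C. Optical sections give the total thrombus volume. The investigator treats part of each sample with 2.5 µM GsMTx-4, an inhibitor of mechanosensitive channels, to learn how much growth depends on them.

The proper reference for this measurement is blood in which P2X1 is fully blocked. This ATP receptor contributes to thrombus growth and loses about two fifths of its calcium response at the stated GsMTx-4 dose, so a vehicle reference can assign too much to mechanosensing. Include one aliquot with 1 µM NF449, verified to abolish P2X1 responses, and another with NF449 plus GsMTx-4. Calling their thrombus volumes N and NG, compute 100 × (1 − NG/N) per donor. Report this as the P2X1-independent, GsMTx-4-sensitive percentage, with N as its denominator.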